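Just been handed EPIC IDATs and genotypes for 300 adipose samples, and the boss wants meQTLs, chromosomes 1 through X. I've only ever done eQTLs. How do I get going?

Your eQTL pipeline will mostly carry over, with CpGs in place of genes. I'd start with cis mapping in tensorQTL, since 300 samples gives limited trans power.

- Process IDATs with SeSAMe or minfi using noob, dropping samples and probes with over 5% failed calls. Check sex and match the array's SNP probes to your genotypes.
- Mask cross-reactive probes and those with variants at the CpG, extension base or last five probe bases, since these create false meQTLs. Use your own genotypes alongside a recent EPIC annotation such as Zhou's. Count each mask's entries by chromosome, because older SNP lists can cover X poorly even when the array-wide total looks fine.
- Confirm the EPIC version and match genome builds. Keep variants with MAF above 5% and imputation R² above 0.8.
- Inverse normal transform methylation. Adjust for age, sex, batch, about five genotype PCs and 10 to 30 methylation PCs, which absorb much of adipose's cell mixture.
- Test within 1 Mb, using permutations and 5% FDR across CpGs. Report effects as beta differences too.

Run X separately in each sex, coding males 0/2 outside the pseudoautosomal regions, then meta-analyse, because inactivation changes female means and variances. Check early that X was actually imputed, as your own variant mask depends on it too.

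Get chromosome 22 working first, and plot the top hits by genotype. A huge effect at one CpG with flat neighbours deserves a look for a variant under the probe.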